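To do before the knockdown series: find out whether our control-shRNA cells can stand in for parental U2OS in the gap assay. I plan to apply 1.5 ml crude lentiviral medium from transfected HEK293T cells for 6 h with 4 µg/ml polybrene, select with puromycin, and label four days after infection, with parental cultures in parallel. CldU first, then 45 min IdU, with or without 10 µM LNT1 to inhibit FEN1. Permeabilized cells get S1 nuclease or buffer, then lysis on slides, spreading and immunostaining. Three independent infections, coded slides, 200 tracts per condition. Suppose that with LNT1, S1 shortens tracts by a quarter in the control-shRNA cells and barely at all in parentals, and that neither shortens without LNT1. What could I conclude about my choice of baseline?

What does this assay rely on? It needs S1 to reach nuclear DNA and cut opposite gaps, and it needs those cuts to shorten the visible tracts. U2OS cells are routine material for it, and transduction shouldn't remove those properties. Comparing S1 with buffer within each population also accounts for differences in fork speed.

I first wonder whether the parentals simply digest poorly, since a failed digestion looks like an absence of gaps. To explain this pattern, permeabilization or digestion would have to be consistently worse in parentals across three experiments, despite the same cell background and parallel handling. That seems unlikely. Nonspecific cutting in the transduced cells fits poorly too, because their tracts don't shorten without LNT1.

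Should FEN1 inhibition have shortened parental tracts regardless? Not necessarily. Backup Okazaki fragment processing can limit gaps, and in spread fibres an intact sister duplex can mask cuts on the lagging side. A small parental response therefore means few detectable gaps, and it doesn't invalidate the comparison.

Then I consider what I have changed. Four days after infection, these cells have experienced crude HEK293T medium, polybrene, integration, hairpin expression and puromycin. Any resulting stress could stay hidden until FEN1 is inhibited. That prevents me from blaming the hairpin specifically, but it doesn't affect the baseline question, because the whole procedure is what I am testing.

I could conclude that, under this protocol, control-shRNA cells cannot stand in for parental U2OS: they show an LNT1-dependent S1 sensitivity that parentals largely lack, and their agreement without drug is insufficient. I would compare each knockdown with control-shRNA cells matched for viral dose, selection and timing, keeping parentals as a separate reference and allowing for the quarter shortening already present. If that background leaves too little range, I would try purified virus, longer recovery or another control hairpin before starting the series.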